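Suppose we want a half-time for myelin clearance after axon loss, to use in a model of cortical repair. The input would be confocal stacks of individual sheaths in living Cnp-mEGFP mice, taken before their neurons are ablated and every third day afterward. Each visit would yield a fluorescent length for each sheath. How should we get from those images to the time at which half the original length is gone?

A sheath without its axon can resemble separate bright pieces, possibly joined by dim membrane that confocal imaging may miss. Call the bright length B, the dim length D and the baseline length L.

The fraction remaining is (B + D)/L. Subtracting every gap gives B/L, which is too low by D/L, so any missed membrane pulls the half-time earlier.

To find D, reimage pilot sheaths with more power or averaging, then by two-photon if nothing appears. Accept only thin strands following the sheath in single slices. Use whichever settings reveal them from baseline onward, and take the half-time where (B + D)/L reaches 0.5.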